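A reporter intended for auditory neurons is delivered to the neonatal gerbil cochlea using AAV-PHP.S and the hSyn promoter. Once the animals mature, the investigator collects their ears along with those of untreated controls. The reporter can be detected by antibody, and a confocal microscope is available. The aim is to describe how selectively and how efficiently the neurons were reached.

A cell becomes labelled when vector enters it and produces detectable protein. A neuronal promoter favours neurons without guaranteeing silence elsewhere, so many vector copies might compensate for weak activity. That explanation is unproven, but most inner hair cells can become positive after such injections. Selectivity must therefore be measured.

Measurement requires enough hair cells. Their row winds around the modiolus, and their nerve fibres run inward to the ganglion. A thin axial slice meets the row only at isolated points. A thick transverse slice contains an arc of it plus the associated neurons. It follows that sections should be perpendicular to the modiolus, and about 220 µm accommodates both structures.

Stain these for reporter, calretinin and parvalbumin, then clear and image them. Measure total density T and positive density P, per row length for hair cells and per volume for neurons. Comparing P/T between cell types describes selectivity.

Finally, dead cells leave the denominator. With untreated density C, survival is T/C, so efficiency is best expressed as yield: (T/C) × (P/T) = P/C.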